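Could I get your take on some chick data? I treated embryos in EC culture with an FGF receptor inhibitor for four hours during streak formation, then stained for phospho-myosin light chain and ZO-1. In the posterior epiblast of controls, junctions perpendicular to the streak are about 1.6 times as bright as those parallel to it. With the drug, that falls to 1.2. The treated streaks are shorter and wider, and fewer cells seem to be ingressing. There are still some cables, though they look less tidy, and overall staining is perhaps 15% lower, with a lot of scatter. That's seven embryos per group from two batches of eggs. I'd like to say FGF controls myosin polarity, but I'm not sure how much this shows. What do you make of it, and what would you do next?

Your ratio mixes polarity strength with alignment. Less ingression could mean less pull aligning myosin-rich junctions, lowering the ratio without changing recruitment. That may not hold in chick, so check it first. Any real loss could follow from reduced tension or delayed development. Uniformly dimmer staining wouldn't change a properly background-subtracted ratio, so I'd make little of the 15%.

Reanalyse blind, fitting each cell's junction intensities to m + a·cos2θ + b·sin2θ, where θ is junction angle. Calculate the amplitude, √(a² + b²)/m, before averaging to one value per embryo. Similar amplitudes with more scattered polarity angles point to alignment, while lower amplitudes suggest weaker polarity. Noise inflates amplitude, so estimate that floor by shuffling each cell's intensities. Check that both batches agree, and compare the two junction classes separately to see which changed.

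Next, I'd run a time course at 30, 60 and 120 minutes with stage-matched vehicle controls and a third batch of eggs, confirming inhibition with dpERK staining. Amplitude falling before the streak changes would support a more direct role. Then check specificity with an unrelated inhibitor or electroporated dominant-negative FGFR, which also tests whether the effect is local.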